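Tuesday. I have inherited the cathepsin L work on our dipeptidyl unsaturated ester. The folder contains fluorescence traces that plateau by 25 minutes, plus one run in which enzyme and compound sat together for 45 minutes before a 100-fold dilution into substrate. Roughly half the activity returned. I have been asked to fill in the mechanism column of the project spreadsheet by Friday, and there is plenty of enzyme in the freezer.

Writing "reversible" now could mislabel a slow inactivator. The plateau tells me the enzyme is blocked, but this ester might need hours to attach permanently. I will enter "undetermined" and repeat the dilution after 1 and 12 hours together. Each final rate gets divided by that of vehicle-treated enzyme of the same age, since cathepsin L can lose over a third of its activity overnight. Steady, substantial recovery would justify "reversible over 12 hours". If recovery sinks towards zero, I will provisionally write "slow irreversible" and check by native mass spectrometry.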